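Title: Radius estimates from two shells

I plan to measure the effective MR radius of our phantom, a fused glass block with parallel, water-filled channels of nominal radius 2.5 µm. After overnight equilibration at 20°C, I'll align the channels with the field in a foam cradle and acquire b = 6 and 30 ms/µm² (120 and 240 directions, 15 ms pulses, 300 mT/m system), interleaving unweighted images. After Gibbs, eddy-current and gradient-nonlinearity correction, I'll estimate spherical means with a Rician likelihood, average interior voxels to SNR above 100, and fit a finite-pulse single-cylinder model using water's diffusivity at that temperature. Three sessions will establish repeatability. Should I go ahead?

A water molecule in one of these channels diffuses at roughly 2 µm²/ms, so it meets the wall repeatedly during a 15 ms pulse. My first question is whether that averaging leaves enough dephasing to reveal the radius. Near full gradient strength, I estimate a perpendicular signal loss of roughly 20% at the upper shell and 4% at the lower one with the same timing. That difference should be measurable at the stated SNR, and the finite-pulse model accounts for motion during encoding.

Along the channel, the molecule moves freely, so signal survives only for gradients nearly perpendicular to the axis. At the upper shell, this band is roughly 12 degrees wide, which 240 well-spread directions should sample adequately. Most other directions will sit at the noise floor. A simple magnitude average would inflate the mean and shrink the apparent radius, but the Rician likelihood addresses that.

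I also wonder whether the molecule wanders through field gradients created by the susceptibility difference between glass and water. Long channels parallel to the main field have a nearly uniform internal field, and interior voxels avoid the worst end effects. Fused glass allows no exchange and holds no water between channels, so a single compartment is appropriate.

Over a long scan, the block could warm slightly. Diffusivity rises by roughly 2.5% per degree, but the fitted radius depends on about its fourth root, making the error well under 1% per degree. Overnight equilibration and the foam limit temperature differences, and channels this narrow suppress convection. Errors in delivered gradient strength could matter more, but the nonlinearity correction covers their main source.

I am fairly confident that none of these risks would materially distort the effective radius, because the water experiences very nearly what the model assumes. I would go ahead as planned.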